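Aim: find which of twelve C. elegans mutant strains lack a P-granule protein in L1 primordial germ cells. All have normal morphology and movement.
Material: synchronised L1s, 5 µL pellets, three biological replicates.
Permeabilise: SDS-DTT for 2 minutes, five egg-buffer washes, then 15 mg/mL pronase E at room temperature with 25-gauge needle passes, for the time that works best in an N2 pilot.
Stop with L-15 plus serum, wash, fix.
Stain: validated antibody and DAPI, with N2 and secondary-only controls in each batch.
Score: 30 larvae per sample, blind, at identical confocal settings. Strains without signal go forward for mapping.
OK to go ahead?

A strain goes forward because its germ cells are dark, so everything depends on what else could make them dark. The antibody is validated, N2 reveals a failed staining batch, and the secondary-only control reveals background. Blind scoring at fixed settings deals with observer bias, and synchronisation limits differences in stage.

But does a digestion time chosen on N2 mean the same treatment for all twelve mutants? SDS-DTT and pronase have to breach the cuticle, whose collagens, cross-links and surface coat can vary with genotype. Normal shape and movement argue against gross defects, yet say little about chemical resistance. A tougher strain could exclude antibody, while a fragile one could lose germ cells or antigen to the protease, which acts here before fixation. Either would look like a missing protein.

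Would replication expose that? An inherited cuticle difference would recur in all three replicates and could affect all thirty larvae. The N2 control would still stain well, because it has its own cuticle. DAPI cannot settle the matter either, since a small dye reaches nuclei that an antibody cannot.

Should each strain then get its own time course? That would be laborious, and in a true negative there would be no signal to optimise. It is more useful to have evidence, within each scored larva, that antibodies reached the germ cells and that protein survived there. The risk may affect none of the strains, but one extra channel costs much less than mapping a cuticle trait by mistake.

Go ahead with one addition: co-stain with a distinguishable antibody of the same class against a cytoplasmic protein present in the primordial germ cells and independent of P-granule assembly. Score only larvae whose germ cells show that marker. If the marker is clear and the target absent, send the strain for mapping. If both are absent, treat the strain as unresolved and restain it by freeze-cracking before deciding.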